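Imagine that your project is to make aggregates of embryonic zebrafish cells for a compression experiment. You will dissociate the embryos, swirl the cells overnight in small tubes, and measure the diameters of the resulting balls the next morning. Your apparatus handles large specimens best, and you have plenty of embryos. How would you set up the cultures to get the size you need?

Most of you would add more cells. Yet with quail enteric neural cells rotated for 18 hours, diameter barely moves between 0.17 and 0.5 million cells/ml, and at 0.67–1.0 million you get smaller aggregates, and many more of them. The cause is unsettled, and zebrafish cells need their own check. Split one preparation into triplicates at 0.3 million and your highest intended density, keeping time and speed equal. Compare size, survival and the fraction left unincorporated. If all three agree, use either density. If the crowded tubes do worse, choose 0.3 million.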